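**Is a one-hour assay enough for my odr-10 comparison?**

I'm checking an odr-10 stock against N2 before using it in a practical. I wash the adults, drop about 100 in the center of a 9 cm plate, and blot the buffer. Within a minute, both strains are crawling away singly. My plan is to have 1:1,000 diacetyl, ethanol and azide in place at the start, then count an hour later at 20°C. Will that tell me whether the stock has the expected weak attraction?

**Best answer**

Yes, the standard schedule suits these strains. It would need changing if washing held one of them back. Touch-insensitive mec-4 animals, for example, stay in clumps for some 15 minutes after a wash, so you would let everything disperse before introducing odor. You say that both of yours crawl off singly within a minute. They therefore meet the same gradient at the same time, and an added wait has nothing to correct.

Here is how I would run it.

1. Grow the two stocks under matching conditions and use well-fed adults of the same age.
2. Mark two opposite points on each unseeded plate, equally far from the center. Put 1 µL of 1 M sodium azide on each to hold arriving worms.
3. Wash both strains identically and place the worms in the middle.
4. Add 1 µL of diluted diacetyl to one mark and 1 µL of ethanol to the other. Blot the buffer, close the lid and start the timer.
5. Keep the plates at 20°C for your planned hour. Run some with ethanol on both marks alongside them.
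6. Count the immobilized worms within equal areas around the marks, and note the total on the plate.
7. Work out (odor − control) / (odor + control), along with the fraction of all worms trapped.
8. Repeat on separate days, using each plate as one replicate.

The ethanol-only plates should average about zero. If they don't, look for uneven temperature or another difference between the sides.

Since odr-10 encodes the receptor for dilute diacetyl, a correct stock should show much weaker attraction than N2. Worms that cannot detect the odor may also reach the spots in smaller numbers, which makes their index jumpy. Report the trapped fraction next to it, and avoid judging the stock from a plate where only a handful arrived.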